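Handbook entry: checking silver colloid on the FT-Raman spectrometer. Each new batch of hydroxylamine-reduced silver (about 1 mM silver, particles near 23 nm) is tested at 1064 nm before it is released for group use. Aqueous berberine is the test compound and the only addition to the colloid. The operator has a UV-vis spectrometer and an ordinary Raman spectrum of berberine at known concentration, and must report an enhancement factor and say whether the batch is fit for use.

A quick test at 10-100 µM berberine can fail a good batch. Berberine itself aggregates the silver, and those doses give several times less signal than about 1 µM, while 0.1 µM gives none. This holds at 1064 nm just as at 532 and 785 nm.

1. Add one volume of 20 µM berberine to nineteen volumes of colloid and measure immediately. This gives 1 µM, near the maximum. Do not substitute a calculated monolayer dose, because estimates range from about 0.2 to 5 µM and span the peak.
2. Integrate from 1242 to 1308 cm⁻¹, so that every comparison uses the same resolved band. Repeats normally scatter by 5-10%, so disregard differences that small.
3. Record an extinction spectrum and note the strength of the band near 700 nm. The strongest band points to the best dose. Its presence alone, like a colour change, proves little because overdosed mixtures also aggregate.
4. If the signal is poor, try less berberine in fresh colloid before rejecting the batch. Adding more may only move you further past the maximum.
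5. Whenever the recipe or test compound changes, run 0.1, 1, 10 and 100 µM, then refine around the best point. The 1 µM figure is approximate and applies to this recipe in water. Salt, coatings or complex matrices may move or remove the peak.
6. Read all mixtures at the same age, because aggregates keep changing. In any series, confirm that several normalised bands follow the same curve, which argues against molecular reorientation as the cause.
7. Report the analytical enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), where I is band area under matched settings and c is concentration. Compare batches only at the same berberine concentration, since the formula counts unadsorbed molecules and so penalises any excess.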